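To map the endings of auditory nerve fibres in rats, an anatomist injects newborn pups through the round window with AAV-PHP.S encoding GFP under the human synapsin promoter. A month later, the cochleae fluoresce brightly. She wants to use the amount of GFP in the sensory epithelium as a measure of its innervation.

Some of that signal may come from inner hair cells. In neonatal gerbils this vector can label most of them despite its neuronal promoter, and rats need their own check. Thin mid-modiolar sections contain too few hair cells to settle the matter. Prepare roughly 220 µm vibratome sections perpendicular to the modiolus, so that hair cell rows lie alongside their neurons. Stain for GFP, calretinin and parvalbumin, and count in each turn the hair cell bodies whose GFP exceeds mean non-neural background by two standard deviations. Exclude labelled hair cells before measuring fibres.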